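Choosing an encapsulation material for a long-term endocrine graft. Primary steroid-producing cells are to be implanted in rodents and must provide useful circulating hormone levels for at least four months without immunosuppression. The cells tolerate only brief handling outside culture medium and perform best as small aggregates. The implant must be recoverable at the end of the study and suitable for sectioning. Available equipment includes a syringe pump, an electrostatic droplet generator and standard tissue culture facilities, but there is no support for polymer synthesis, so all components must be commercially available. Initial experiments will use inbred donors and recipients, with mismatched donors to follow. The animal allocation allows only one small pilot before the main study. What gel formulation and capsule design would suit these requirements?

I would use uncoated, ultrapure high-guluronate alginate beads crosslinked with calcium and a little barium. They form quickly, last for months and avoid the fibrosis that polycation coatings encourage.

1. Form aggregates of 75 to 150 µm, then suspend about 5 million cells per mL in isotonic 1.8% alginate, such as sterile-filtered PRONOVA UP LVG.
2. Make 500 to 700 µm beads, starting with a 0.4 mm nozzle, 6 kV and 10 mL/h.
3. Gel for five to ten minutes in 50 mM calcium chloride with 1 mM barium chloride, HEPES-buffered and made isotonic with mannitol. Rinse and return to medium.
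4. Implant in an omental pouch for blood supply and easy recovery.
5. Fix explants in calcium-containing, phosphate-free formalin, since phosphate weakens the gel.

Set the starting dose from secretion in culture. Include both matched and mismatched donors in the pilot, plus empty beads, because syngeneic success says nothing about immune protection. Examine some grafts at four weeks and follow the rest for four months.

If only mismatched grafts fail, check for protruding aggregates and add a cell-free alginate shell. Reserve poly-L-ornithine beneath that shell for rejection despite complete coverage. If empty beads become overgrown, check endotoxin and consider 1.5 mm intraperitoneal beads, which tend to attract less fibrosis but oxygenate less well.

If your cells are ovarian, estradiol from coated, calcium-gelled capsules may fall from around day 40 to 60, possibly through calcification. This varies between labs and may not affect uncoated beads, so measure it weekly. If it falls despite viable cells, stain explants for mineral and consider gelling with strontium chloride.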